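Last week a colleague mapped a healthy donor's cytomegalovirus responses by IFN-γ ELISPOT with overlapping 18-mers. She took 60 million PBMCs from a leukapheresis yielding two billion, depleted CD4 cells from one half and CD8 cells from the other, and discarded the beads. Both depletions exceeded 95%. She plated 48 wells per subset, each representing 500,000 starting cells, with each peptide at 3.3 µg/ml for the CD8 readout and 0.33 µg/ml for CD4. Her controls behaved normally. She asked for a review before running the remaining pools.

The design is sound, and she should run the remaining pools the same way.

Splitting a sample and discarding the captured cells sacrifices half of each subset. That matters when a small blood draw cannot fill the required wells. In that case, one anti-CD8 separation can supply both assays, since CD8 cells respond well to peptide while on their beads and the unbound cells provide the CD4 readout.

Here, though, the source is a leukapheresis of two billion PBMCs. Each set of 48 wells requires 24 million starting cells, and each of her halves contained 30 million. The whole run used 3% of the collection, and no pool, replicate or control was dropped for lack of material. Switching would mean validating a new preparation to save cells she does not need, with no meaningful gain in spots expected.

Her peptide concentrations already suit the two subsets, and her CD4 cells remain unbound alongside their accessory cells. She can subtract background as usual and report the counts per 500,000 starting PBMCs.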